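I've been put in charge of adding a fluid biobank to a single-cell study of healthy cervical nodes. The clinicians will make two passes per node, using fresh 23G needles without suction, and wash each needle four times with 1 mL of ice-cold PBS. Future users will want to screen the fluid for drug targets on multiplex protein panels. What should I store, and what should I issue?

Microliters of specimen are going to be spread through milliliters of wash. Particles can be spun back out of a large volume, but dissolved substances stay dilute, so their detection depends on how much entered each fraction. If I merge all eight washes, the weak ones will water down the strong. If I choose by clarity, I may select the tube with least in it. Either way, users could write off targets that are really present.

Dilution alone doesn't tell me which pass is better. Empirically it seems to be the second, whose first flush gives broader profiles that agree more closely between donors. That rests on a handful of people and has no tested explanation, so I'll retain the other tubes too.

Each wash gets its own tube and five minutes at 400 g. The cells can be pooled for sequencing, while the supernatants go separately to −80°C. I'll issue pass two, flush one by default, with its color recorded but never grounds for exclusion. With it will go a control for carryover: the donor's finger-prick blood, taken into an identical needle, flushed with 1 mL of PBS, and processed the same way.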